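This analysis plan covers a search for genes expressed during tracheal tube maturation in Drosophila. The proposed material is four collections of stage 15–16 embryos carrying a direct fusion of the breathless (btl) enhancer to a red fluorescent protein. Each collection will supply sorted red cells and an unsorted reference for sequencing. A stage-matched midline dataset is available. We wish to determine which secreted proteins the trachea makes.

Conventionally, enriched genes absent from midline would be called tracheal, but this would also admit genes from amnioserosa, lateral ectoderm and endoderm, where btl is active too. We will therefore gate on btl together with a second colour, chosen to overlap it only in trachea. That pairing is unproven, so we will verify it by high-gain imaging of whole embryos at both stages. Pilot qPCR must then show trachealess enrichment clearly exceeding that of midline, amnioserosa, ectoderm and endoderm markers. Failing this, hits will remain candidates until staining locates them.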